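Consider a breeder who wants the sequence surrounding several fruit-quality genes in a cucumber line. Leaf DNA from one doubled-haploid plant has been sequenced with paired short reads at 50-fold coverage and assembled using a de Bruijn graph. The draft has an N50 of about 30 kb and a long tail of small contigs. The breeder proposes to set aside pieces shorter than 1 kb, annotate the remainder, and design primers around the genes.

Whether small contigs signal a deeper problem depends on the material. When a diploid's two chromosome sets differ at roughly 1% of sites or more, an assembler may write out the alleles separately. The draft can then become much too long while omitting real sequence, and a length filter merely disguises the damage. Such drafts are checked by mapping the reads back and looking for depth and heterozygosity below expectation.

This plant, however, is a doubled haploid. Its chromosome sets are copies of a single gamete's genome and are essentially identical, so there are no divergent alleles to pull apart. The small contigs most likely reflect repeats and uneven coverage, and a search for allelic expansion is unnecessary.

The breeder's proposal is sound. Screen for contaminants and organelle sequence, apply the cutoff, and report length, N50, and BUSCO completeness. Annotate with transcript or protein evidence, and locate the genes by similarity search. Keep the small contigs in case a gene runs off the end of a scaffold. Finally, place primers in unique sequence and confirm the products by PCR and Sanger sequencing.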